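A vaccine formulator would naturally assume that a protein which survives a week in warm buffer will survive in adjuvant too. Yet at body temperature, HIV envelope vaccine proteins in a carbomer-lecithin adjuvant can lose all detectable antibody binding within days. Nobody knows why. What carries over to other fields is that survival has to be measured in the actual mixture, over the actual wait.

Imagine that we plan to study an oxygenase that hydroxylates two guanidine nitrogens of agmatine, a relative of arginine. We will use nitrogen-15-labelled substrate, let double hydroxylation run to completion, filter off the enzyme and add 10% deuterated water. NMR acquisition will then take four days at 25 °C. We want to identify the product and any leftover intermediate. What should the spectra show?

Here the measurement is itself a long incubation, during which a fragile species can dwindle and its remains accumulate. Our dihydroxy product corresponds to the vaccine protein and the filtrate to its formulation, though no shared mechanism is implied. I would suspect weakened product signals, along with monohydroxy signals that we could mistake for leftovers revealing the first site of attack.

That particular prediction comes from Nδ,Nω-dihydroxyarginine, which can vanish from protein-free solution within a week, probably by going back to monohydroxyarginine. Whether the agmatine product does so needs testing. Take an aliquot for LC–MS/MS immediately after filtration, with an internal standard. Hold the rest at 25 °C and repeat after a few hours, one day, four days and a week, following each isomer separately. Any that increases at the product's expense cannot be called an intermediate on the strength of those spectra.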